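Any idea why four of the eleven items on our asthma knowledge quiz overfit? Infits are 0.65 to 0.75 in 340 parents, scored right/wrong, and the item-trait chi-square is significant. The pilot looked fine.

Most likely those four items overlap, by testing the same fact, sharing a stem or giving away each other's answers. That makes responses more predictable than the model expects, which a small pilot could easily miss. Read them side by side and check for residual correlations more than about 0.2 above the average. If they cluster, sum them into one partial credit item and refit. Expect reliability to fall a little, since dependence inflates it.

Next, check the scoring. If the four sit together or come last, skipped blocks marked wrong can produce the same pattern. Recode unreached items as missing, and undo any imputation.

Otherwise, they may simply be your best items. Infits average about 1, so guessable or ambiguous questions among the other seven make sharp ones overfit. Look for infits above 1.3 or flat curves, check the answer key, and refit without the worst offender. It is also possible that all four are taught together in asthma education, so compare parents who have and haven't had it, and consider a separate subscore if that explains the cluster.

I wouldn't delete them just to fix the chi-square, as overfit does little harm when ranking parents. If they cover distinct facts and remain steep, keep them and report it, or use a two-parameter model.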